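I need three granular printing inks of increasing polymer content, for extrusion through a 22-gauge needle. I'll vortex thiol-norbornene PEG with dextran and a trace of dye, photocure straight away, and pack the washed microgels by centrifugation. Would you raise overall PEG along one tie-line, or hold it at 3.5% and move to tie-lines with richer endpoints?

Your choice turns on whether droplets hardened straight after mixing have their resting composition. When two liquids can exchange ingredients, hard mixing may narrow the gap between them, and a quick set leaves no time for it to reopen.

Your vortex and lamp probably do just that. The fixed 3.5% series would give inks of similar polymer content, and you might credit any printing differences to a concentration gradient that wasn't there.

So raise overall PEG. In this process pellet content climbs roughly linearly with it, even when the endpoint stays put. Try 2.2, 3.5 and 5.3%, keeping the dextran-rich phase in excess, and expect only about 1 to 2% polymer in the swollen pellets. Cure each tube promptly, because half an hour or so of standing can raise the content, and an hour can cost you nearly the whole pellet. Then measure by thermogravimetry, fit a line with an intercept, and interpolate your three recipes.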